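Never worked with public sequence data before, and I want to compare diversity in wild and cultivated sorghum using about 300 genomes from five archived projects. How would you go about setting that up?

I would reprocess all the raw reads through one pipeline, because merging five projects' variant calls can create false diversity differences. First check SorghumBase for a joint call set covering your accessions, which could save weeks if it includes invariant sites or a callable mask.

Start with a spreadsheet from ENA or SRA Run Selector listing sample, runs, project, depth, origin and wild, landrace or improved status. Check that wild and cultivated plants occur together in some projects, since otherwise batch and biology are confounded. Keep paired-end whole-genome data, ideally 10X or more.

Arrange cluster access and roughly 10 TB, then trial ten samples. Download FASTQs from ENA, trim with fastp, map to one BTx623 reference version with BWA-MEM, and mark duplicates. Call jointly with bcftools, retaining invariant sites. If many samples are below about 5X, use ANGSD genotype likelihoods instead.

Shallow genomes can look too reference-like, though joint calling may lessen this. Plot distance to the reference against depth within each group, and keep samples above where it levels off, using shallower ones only in depth-matched comparisons.

Mask repeats and sites with excessive depth, and skip allele frequency filters, which bias diversity. Tolerate missing calls, since variable sites tend to fail most, and relax any missingness cutoff that lowers per-site π. Use PCA and relatedness to catch duplicates, mislabelling and crop-wild hybrids. Low heterozygosity is normal, as sorghum largely selfs.

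Finally, calculate π, Dxy and FST with pixy in 100 kb windows. Repeat the comparison within projects, and check mapping rates, since a cultivated reference can understate wild diversity.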